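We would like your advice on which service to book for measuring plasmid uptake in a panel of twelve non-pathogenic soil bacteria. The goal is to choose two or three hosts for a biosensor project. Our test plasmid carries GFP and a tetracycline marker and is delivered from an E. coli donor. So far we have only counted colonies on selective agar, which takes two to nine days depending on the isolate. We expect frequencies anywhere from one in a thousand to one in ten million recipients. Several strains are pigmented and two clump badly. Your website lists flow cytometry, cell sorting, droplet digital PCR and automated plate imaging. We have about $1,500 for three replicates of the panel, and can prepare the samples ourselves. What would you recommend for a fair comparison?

I would book automated plate imaging and keep selective plating as your measurement. It is the only option listed that practically covers your range. Flow cytometry and sorting become unreliable below roughly one in 100,000, especially with pigments and clumps, while droplet digital PCR cannot distinguish plasmid in recipients from plasmid in surviving donors.

For fairness, standardise growth phase, donor ratio and mating time, and run three replicates on separate days. Use one donor counterselection throughout, ideally a diaminopimelate auxotroph. Establish each isolate's tetracycline MIC first, and include a donor-only control and a matched mating with plasmid-free donor for each isolate. Tetracycline can let plasmid-free recipients form colonies after about a week in Flavobacterium psychrophilum, and this control shows whether any of yours do likewise.

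Plate serial dilutions and report transconjugants per recipient recovered after mating. Plate at least 100 million recipients, over several plates, to expect ten colonies at your lowest frequency, and report zeros as below detection. Disperse the clumping strains identically for both counts and flag their results as approximate.

Check plates daily and count each strain once its colony numbers plateau, provided its control is still blank. Otherwise, adjust the tetracycline or change marker before ranking it. Image in white light and GFP against plasmid-free controls. Confirm a few restreaked colonies by PCR and scale counts by the fraction confirmed.

Your 36 matings will produce about 200 to 300 plates, so request a quote and count totals by hand if necessary. Reserve roughly $400 for flow cytometry on the finalists, because bright, uniform GFP and plasmid stability without antibiotic matter more for a biosensor than transfer frequency.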